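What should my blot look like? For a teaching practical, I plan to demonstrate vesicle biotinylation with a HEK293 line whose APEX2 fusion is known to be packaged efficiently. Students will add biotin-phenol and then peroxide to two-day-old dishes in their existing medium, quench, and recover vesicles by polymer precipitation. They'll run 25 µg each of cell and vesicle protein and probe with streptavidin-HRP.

Best answer: The usual worry is that the fusion won't reach the vesicles, but your line takes care of that.

Look instead at the timing, since the sample is gathered only after it has reacted. Widely dispersed targets can escape detectable modification, probably through dilution and possibly through competition from everything around them. Gathering them later cannot supply a mark they never received.

Your vesicles will be dispersed during the pulse, so expect a smear in the cell lane and almost nothing beside it. Students may decide that the vesicles contain no enzyme.

To get vesicle labelling, pellet first. Before class, remove the medium, clear it of cells and debris, concentrate it roughly tenfold and precipitate with polymer. Have students treat the unlysed pellet as gently as a monolayer, with 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, before quenching and lysis. They should label the cells separately and include a peroxide-free pellet, against which the vesicle smear should stand out.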